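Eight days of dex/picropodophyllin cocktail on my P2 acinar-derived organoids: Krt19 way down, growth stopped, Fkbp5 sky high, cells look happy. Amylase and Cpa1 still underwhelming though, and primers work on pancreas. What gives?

My best bet is that the drugs stayed on too long. Dex and PPP start redifferentiation but then blunt the late rise in enzyme expression. Krt19 and growth fall even with continuous exposure, and Fkbp5 only shows that dex reached its receptor. Give 10 µM dex and 0.2 µM PPP for days 0 to 4, then switch completely to the same medium without them. The best switch day may vary, so judge by Amylase and Cpa1.

Meanwhile, run Ptf1a, Rbpjl, Bhlha15, Sox9 and Hes1 on your existing cDNA, alongside vehicle controls and fresh acini, to separate the other possibilities:

- Your medium may still oppose differentiation. If Ptf1a is low and Sox9 or Hes1 persists, wash out any EGF, FGF10, Wnt and R-spondin, but keep any CHIR in your differentiation recipe. Then try 10 µM DAPT, 10 to 100 nM trametinib, or both, since Notch and MAPK sustain the metaplastic state.
- The cells may have lost competence. If acinar regulators stay flat even with Sox9 and Hes1 down, compare P0 with P2. Passaging can also enrich contaminating duct cells, which a lineage label would reveal.
- Recovery may be real but incomplete. If the regulators are rising, extend to day 12 to 14 without dex or PPP. Judge enzymes against vehicle too, because even good induction looks tiny beside pancreas. Amylase or CPA1 staining will distinguish a few strong responders from a uniformly weak response.
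- PPP may be stalling them. It affects microtubules as well as IGF1R, so arrest needn't mean differentiation. If dex alone does better, or rounded mitotic cells accumulate, reduce the dose.

Next run, I'd compare vehicle, continuous dex/PPP and the four-day pulse. If wells allow, add pulsed dex alone and pulsed dex/PPP with DAPT, trametinib or both. Run all in differentiation base, harvesting on days 4, 8 and 12. Use two reference genes, since growth arrest can shift them, and include Ctrb1 and Cela1, because amylase can lag behind other enzymes.

If nothing raises Ptf1a, go back to fresh acini and start reversal after just three to five days in matrix. If you need passaged lines, inducible Ptf1a expression is the more direct fallback.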